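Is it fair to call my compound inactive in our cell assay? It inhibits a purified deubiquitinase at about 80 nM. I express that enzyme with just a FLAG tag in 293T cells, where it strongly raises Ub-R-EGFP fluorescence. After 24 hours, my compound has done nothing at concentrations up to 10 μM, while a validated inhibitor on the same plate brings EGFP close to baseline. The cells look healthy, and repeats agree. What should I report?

Yes, report no detectable inhibition at up to 10 μM after 24 hours in this assay.

A flat curve can mislead when the enzyme is attached to a high-affinity GFP nanobody. Such a fusion can keep the reporter from being degraded even after catalysis stops, and the cure is to weaken the nanobody. Your enzyme carries only a FLAG tag, so there is no tether to cause that trouble. Your positive control also shows that inhibition can bring the signal down.

Plot EGFP relative to untreated cells for both compounds, show the variation between repeats, and give your compound's cellular IC50 as greater than 10 μM. Do not force a sigmoid through flat data. State the cell line, construct and exposure time, and list the biochemical value separately.

The gap is believable, since potency in cells can be hundreds of times weaker than against purified protein. Your data do not identify the reason. If the compound is worth pursuing, check its solubility, stability in medium, serum binding and accumulation in cells.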